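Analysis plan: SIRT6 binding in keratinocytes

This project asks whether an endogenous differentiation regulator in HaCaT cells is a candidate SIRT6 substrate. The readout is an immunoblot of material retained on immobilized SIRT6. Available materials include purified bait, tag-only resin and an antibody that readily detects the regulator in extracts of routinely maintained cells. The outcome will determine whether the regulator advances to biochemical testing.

Bound signal arises from both the amount of regulator and the share of it in a form the bait recognizes. Ongoing deacylation in living cells can make that share very small while leaving the input band strong. Inhibition at lysis cannot reverse this loss, so routine cultures alone could yield a false negative.

The primary comparison will therefore be between cells given 10 mM nicotinamide for the 24 hours before harvest and matched cells given vehicle. Binding will proceed without added NAD⁺. For each lysate, we will calculate:

Recovery = (SIRT6 resin signal − tag-only signal) / input signal.

All signals will be corrected for the fraction loaded. Using separate inputs accounts for treatment effects on abundance.

Because the approach has only narrow, qualitative support, we assume no particular effect size. We will monitor viability and probe immunoprecipitated regulator for several acyl groups, revising dose or duration if needed.

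Greater recovery after treatment will advance the regulator to a direct deacylation assay, which must establish which group, if any, SIRT6 removes. Poor recovery from vehicle cultures alone will not exclude it.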